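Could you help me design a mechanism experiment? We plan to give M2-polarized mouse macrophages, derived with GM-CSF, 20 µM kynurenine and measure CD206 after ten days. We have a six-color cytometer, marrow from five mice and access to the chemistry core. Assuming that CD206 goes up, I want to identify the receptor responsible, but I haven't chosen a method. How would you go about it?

I would start from the fact that you are feeding living cells a pathway intermediate and waiting over a week. Whenever cells have both the enzymes and the time to transform a treatment, the active molecule may be one that you never added. A receptor search based on the bottle's label can then go astray.

For you, the tempting candidate is kynurenine's known target, the aryl hydrocarbon receptor. But macrophages carry kynurenine onward to quinolinate, and you could end up assigning that product's activity to its precursor. Quinolinate is in fact the likely mediator of a CD206 rise that takes nine or ten days.

Settle the molecule first. Divide each mouse's cells into six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, each with or without UPF648 to inhibit kynurenine 3-monooxygenase. Stain on days six and ten, and ask the core to confirm that the inhibitor reduces quinolinate in cells and medium. Expect the product to act sooner and to keep working when the precursor no longer does.

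If that holds, test NMDA receptors, whose activation is proposed to remove Foxo1 and so release PPARγ. That assignment rests mainly on drugs, so use receptor knockdown alongside an antagonist.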